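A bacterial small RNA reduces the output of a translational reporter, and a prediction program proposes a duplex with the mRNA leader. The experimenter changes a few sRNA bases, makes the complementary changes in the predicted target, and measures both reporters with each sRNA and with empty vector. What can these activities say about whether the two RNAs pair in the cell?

Start from an asymmetry: an sRNA mutation affects every duplex those bases form, whereas a target mutation acts at one place. Suppose the segment binds two sites, A and B. The matches are then as follows.

| Reporter altered at | Wild-type sRNA matches | Mutant sRNA matches |
|---|---|---|
| Neither | A and B | Neither |
| A | B | A |
| B | A | B |
| Both | Neither | A and B |

If repression requires both duplexes, only the last row gives rescue, so testing A alone wrongly rejects a real site. If either duplex suffices, both sRNAs repress the middle rows. In both cases, only the last row reverses specificity.

The design follows from this. Search the leader and early coding region for all complements to the 10–15 sRNA nucleotides around the mutation, including weak and wobble-paired matches. Compensate them individually and jointly. For each reporter, divide empty-vector activity by activity with each sRNA, and compare the pattern with the table.

How often joint compensation is necessary is unknown. A clean switch at one site suffices, but a failure there remains inconclusive until other sites have been sought and tested.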